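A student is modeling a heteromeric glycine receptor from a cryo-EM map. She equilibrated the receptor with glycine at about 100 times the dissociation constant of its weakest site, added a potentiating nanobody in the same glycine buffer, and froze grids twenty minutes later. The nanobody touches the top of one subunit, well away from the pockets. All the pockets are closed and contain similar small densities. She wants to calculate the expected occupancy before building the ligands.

Glycine was already bound when the nanobody arrived, and that determines which calculation applies.

Consider a pocket that admits ligand only while its lid is open:

closed and empty ⇌ open and empty ⇌ open and filled ⇌ closed and filled.

A potentiator supplied before agonist may drive the contacted subunit into the leftmost state, even through a distant contact. If reopening is slow, concentration no longer predicts occupancy at freezing. That proposal rests on little evidence, and it requires empty pockets when the binder attaches. Here they were already filled, so the ordinary equilibrium treatment holds.

Let L be the free glycine concentration and K the apparent dissociation constant, which includes lid closure. Treating each site independently gives filled/empty = L/K. Because the two fractions sum to one, occupancy is

θ = L/(K + L).

With L = 100K, θ = 100/101, or about 99%. Adding the nanobody did not dilute the glycine, and a binder that favors the agonist-bound conformation should help retain it.

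She should expect essentially full occupancy, build glycine into each observed density, and check the fits as usual.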